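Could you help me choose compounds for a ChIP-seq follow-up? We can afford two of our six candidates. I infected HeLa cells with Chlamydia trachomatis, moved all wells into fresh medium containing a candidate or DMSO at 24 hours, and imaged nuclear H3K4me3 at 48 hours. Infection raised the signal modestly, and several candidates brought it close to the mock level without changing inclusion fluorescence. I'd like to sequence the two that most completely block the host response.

Retest before choosing. Your 24-hour feed itself partly suppresses hypermethylation, so although the DMSO comparison is fair, your candidates probably faced a weakened response, making them harder to separate.

This time, mix each stock, or DMSO, into about 100 µL of the well's own medium and return it. Include untouched and fresh-medium-only wells, all with mock counterparts. Untouched infected wells show the full response, and refed wells reveal how much feeding removes. Confirm that DMSO wells retain the untouched signal, then rank candidates against DMSO. Dose the sequencing cultures the same way.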